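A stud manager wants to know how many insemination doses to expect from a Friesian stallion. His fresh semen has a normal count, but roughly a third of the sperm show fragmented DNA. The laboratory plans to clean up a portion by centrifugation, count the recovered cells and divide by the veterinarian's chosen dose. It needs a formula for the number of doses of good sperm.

The count is useful only if the band excludes damaged cells, so begin with how bands form. A cell's velocity is proportional to its density minus that of the medium. It stops between a lighter layer and a heavier one.

Intact stallion sperm mostly lie between 1.110 and 1.163 g/ml, equivalent to 20% and 30% iodixanol. Dead and fragmented sperm mostly lie between 1.163 and 1.215 g/ml, or 30% and 40%. A 20%/40% interface therefore holds both, and counting it overstates the good doses.

In 30%, their velocities have opposite signs. Accordingly, mix extended semen equally with 60% stock and sandwich 2 ml between 2 ml each of 40% and 20%. After 20 minutes at 1,000 × g, discard the surface band and collect the 20%/30% interface.

For band volume V, concentration C and sperm per dose D, doses = VC/D. Recovery is VC divided by sperm loaded. With fragmentation this high, expect roughly a fifth, which may require low-dose deep intrauterine insemination. Evidence is limited and pregnancy rates are untested, so measure his own yield and fragmentation first.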